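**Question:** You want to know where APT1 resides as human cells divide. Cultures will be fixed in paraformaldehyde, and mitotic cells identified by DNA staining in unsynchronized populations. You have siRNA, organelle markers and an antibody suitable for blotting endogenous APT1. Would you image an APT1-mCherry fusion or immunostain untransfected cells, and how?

**Model answer:** Artefacts from arresting drugs need not concern us, because the cultures are unsynchronized.

Immunostaining asks a large probe to reach a small target in crowded surroundings, where neighbours can obstruct even a tight binder. On nanoparticles, for example, proteins bind poorly to ligands lying level with the polymer coat, probably because the chains engulf them. Fixed APT1 is probably obstructed too, so gentle permeabilization can give blank images and make the fusion seem the only choice. Yet the fusion's Golgi and plasma membrane location appears to be tag-driven, so we could follow the wrong organelles through division.

I would immunostain, replacing permeabilization with 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, then five minutes at 95°C and thorough washing. This can reveal mainly mitochondrial APT1. Since laboratories' findings conflict, I would compare it with 0.1% Triton, confirm that the loosely attached mitotic cells remain, and accept only staining that siRNA removes.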